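"Right size, so right organism" is an easy misreading of Arctic plankton DNA tests. Primers intended for one diatom genus also copy a similarly sized fragment from another, adding a false species. Signatures thought unique can have other owners in a new habitat.

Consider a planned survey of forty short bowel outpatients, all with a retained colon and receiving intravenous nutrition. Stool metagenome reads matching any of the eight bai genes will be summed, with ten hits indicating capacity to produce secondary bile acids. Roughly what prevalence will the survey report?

Summing accepts every match as the target, so any other owners inflate the result.

| Plankton | Stool |
|---|---|
| Arctic water | Disturbed gut |
| Plausible fragment | Plausible bai hit |
| Other genus | Probably bacteria with related enzymes |

Expect a misleading prevalence, possibly near 100%. Even samples almost without secondary bile acids can supply baiA, baiB, baiCD, baiF and baiH together.

Unlike the diatom, the intruders here are unidentified, so change the marker. Tabulate genes separately and decide on baiE. Detecting baiG or baiI adds confidence, but missing them doesn't rule out production. Diversify references, especially with uncultured Oscillospiraceae, before believing negatives, and avoid merely lowering thresholds, which can capture baiE-like genes outside complete operons. As validation is scant, compare some calls with measured bile acids.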